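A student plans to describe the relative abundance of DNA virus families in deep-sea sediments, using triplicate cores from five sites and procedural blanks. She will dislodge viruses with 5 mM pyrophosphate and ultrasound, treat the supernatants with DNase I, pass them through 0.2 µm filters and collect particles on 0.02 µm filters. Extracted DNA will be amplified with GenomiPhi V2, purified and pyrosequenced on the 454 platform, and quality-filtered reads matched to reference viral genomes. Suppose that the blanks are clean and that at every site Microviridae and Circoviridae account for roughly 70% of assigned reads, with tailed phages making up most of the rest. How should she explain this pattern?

GenomiPhi uses random primers and phi29 polymerase, which displaces strands as it copies. On a small circular template, it travels round repeatedly, producing long concatemers that are themselves copied. Small single-stranded circles can therefore become enriched over long linear genomes by roughly tenfold or more.

Microviridae and Circoviridae have exactly such genomes, about 2 to 6 kb long, whereas tailed phages carry much longer, linear double-stranded DNA. The bias is large enough to reverse their ranking: with tenfold enrichment, about 19% of the starting DNA would give 70% of reads, and with hundredfold enrichment, about 2% would suffice. Clean blanks only argue against contamination, and agreement among sites is expected because all were amplified alike.

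She should explain the dominance as probably caused in large part by amplification. Both families are present, but their true relative abundance cannot be read from these data. To estimate it, she needs libraries that capture both DNA forms without phi29 amplification, with known single-stranded and double-stranded spike-ins.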